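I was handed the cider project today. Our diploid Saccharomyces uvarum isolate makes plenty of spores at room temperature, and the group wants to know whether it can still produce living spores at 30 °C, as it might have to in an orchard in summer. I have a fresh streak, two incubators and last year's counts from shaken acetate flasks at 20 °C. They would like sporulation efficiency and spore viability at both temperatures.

I first need to ask how hot 30 °C is for this organism. It is comfortable for baker's yeast, but close to the sporulation ceiling of cold-tolerant S. uvarum. Near that ceiling, a strain can barely sporulate in liquid and yet do well on solid medium. If I simply warmed the old flasks, I could report a failure of my protocol as a limit of the yeast.

So I will use agar at both temperatures. Last year's flask counts cannot be my control, because I would be changing method and temperature together.

I will pick three separate colonies and grow each overnight in 5 mL YPD at 25 °C, with no acetate pregrowth. After a gentle two-minute spin, each pellet goes into 450 µL sterile water. I will spread 150 µL portions on plates containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar, then leave them at 20 °C or 30 °C for ten days. I cannot assume that less time would do without a time course.

At harvest I will lift a quarter of each lawn into 1 mL water with a bent tip and score it, undigested, within three days. Each sample gets two counts of at least 200 cells, and efficiency is asci / (asci + unsporulated cells). That figure includes one-spored and two-spored asci, so tetrads need their own column.

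For viability I want about 24 tetrads per temperature. Dividing 24 by the tetrad fraction of all cells tells me roughly how many cells I must look through. My report should say that viability refers only to complete asci.

Support for the plate advantage in this species is narrow, and our isolate may differ. I will therefore include flasks at 30 °C in the first run and judge by tetrad yield. Only if both methods fail will I turn the incubator down.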